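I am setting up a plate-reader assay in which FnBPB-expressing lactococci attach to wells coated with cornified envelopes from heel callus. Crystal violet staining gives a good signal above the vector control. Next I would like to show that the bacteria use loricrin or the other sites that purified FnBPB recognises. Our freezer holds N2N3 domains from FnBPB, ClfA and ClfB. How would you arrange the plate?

Most people would pretreat with the FnBPB domain. However, once bound, it may recruit bacteria through their own FnBPB, keeping absorbance high even without added zinc. Rely on ClfB, which also binds loricrin. Pretreat separate wells with buffer or 6 µM of each domain, with ClfA as the nonbinding control, and wash before adding bacteria. Score clumping microscopically before dissolving the stain. Inhibition by ClfB but not ClfA supports shared ligands, even if FnBPB gives clumps and no decrease. The mechanism is unproven, so check whether FnBPB-coated wells capture only the expressing strain.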